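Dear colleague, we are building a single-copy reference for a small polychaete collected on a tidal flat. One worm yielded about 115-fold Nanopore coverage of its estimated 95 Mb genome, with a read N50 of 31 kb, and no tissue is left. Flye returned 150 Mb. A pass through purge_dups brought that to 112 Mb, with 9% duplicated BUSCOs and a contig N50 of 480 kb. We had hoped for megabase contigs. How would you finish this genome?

Every read from your worm comes from just one of its two haplotypes. Where these differ strongly, Flye sees two paths, often writes out both, and ends contigs at the junctions. Purging deletes some spare copies but leaves those ends. If you withhold the reads supporting one path, a new assembly has a chance to run straight through. You would retain nearly 60-fold coverage in such places, which should suffice.

Here is what I would do.

1. Start a table of assembly size, contig N50, BUSCO completeness and BUSCO duplication.
2. Take the unpurged assembly, initially your 150 Mb draft, and mark its haplotigs with purge_dups.
3. Map the current reads using LAST followed by last-split. Leave the haplotigs in the target, or their reads will land on the other allele and escape removal.
4. Remove the reads placed on haplotigs, carrying forward all the rest, mapped or not. I would remove a split read when most of its aligned bases are on haplotigs, although that rule is untested.
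5. Assemble these reads from scratch in Flye with a 10 kb minimum overlap. Save the output and add it to the table.
6. Return to step 2 until no haplotigs turn up. Look at the coverage histogram and reset the cutoffs every time, as half depth will now also occur in sequence you want.
7. Compare all the rounds and take the best tradeoff between contiguity and duplication. Gains usually come early, and later rounds can be worse. Rule out any with appreciably reduced completeness, using your draft and related worms scored the same way as guides.
8. Map the unfiltered reads to your choice. Expect full depth except in hemizygous sex-specific regions or where alleles are too different to align. Then polish.

You will get a mosaic, unsuitable for work needing both haplotypes. The approach has little testing behind it and no benchmark against purging plus scaffolding, so judge it against your 112 Mb version.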